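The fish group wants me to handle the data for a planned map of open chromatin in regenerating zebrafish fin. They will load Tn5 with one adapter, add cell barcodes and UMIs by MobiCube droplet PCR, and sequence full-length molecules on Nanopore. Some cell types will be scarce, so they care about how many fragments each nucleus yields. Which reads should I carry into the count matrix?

One adapter with droplet PCR barcoding is what catches my eye. Human GM12878 libraries made that way carry the same UMI at both ends in about four of every five dual-barcode reads. Mistaking those for artifacts costs roughly half the retained reads. Similar matching is plausible in fin, but I can't borrow the proportion.

I'll start by keeping them and check about 100,000 reads ahead of any clipping filter. Agreement within reads should far exceed what I get by shuffling UMIs within each cell. The agreeing reads should also have many different UMIs and inserts that align once. Anything that runs into its own reverse complement is still an artifact.

For the matrix, I'll require whitelisted, nonconflicting barcodes and primary alignments with mapping quality of 30 or above, with each kind of clipping, soft and hard, under 150 bases. With the check passed, matching-UMI reads go in beside the different-UMI and single-barcode reads, and I'll count one fragment per cell barcode and set of mapping coordinates.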